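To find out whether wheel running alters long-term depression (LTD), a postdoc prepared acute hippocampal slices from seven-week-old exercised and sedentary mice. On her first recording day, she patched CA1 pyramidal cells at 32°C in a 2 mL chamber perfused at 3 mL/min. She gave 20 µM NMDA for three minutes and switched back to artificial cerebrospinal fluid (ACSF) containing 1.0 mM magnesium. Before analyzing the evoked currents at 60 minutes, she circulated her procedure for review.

Chase the NMDA immediately with 100 µM APV for five minutes before going back to ACSF. Keep this antagonist in its own primed line, with the delay matched so that it enters the bath as the three-minute application finishes. Also raise magnesium to 1.3 mM and include 1 mM sodium ascorbate throughout, as both are reported to keep cells healthier.

Your chamber needs about two minutes for 95% exchange, so the present wash extends the stimulus. In slices of this age, some neurons can then stay depolarized permanently, probably because leftover NMDA acts on receptors no longer blocked by magnesium. If running changes that vulnerability, dropping failed recordings could create or conceal a difference in LTD.

A properly timed chase leaves LTD inducible, with currents falling by around 30%. If depression disappears, look for premature APV arrival or carryover. Include APV-only time controls from both housing conditions.

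How often plain washout fails has not been established, so start with pilot recordings and note, for runners and sedentary mice separately, how many cells do not regain their resting potential.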